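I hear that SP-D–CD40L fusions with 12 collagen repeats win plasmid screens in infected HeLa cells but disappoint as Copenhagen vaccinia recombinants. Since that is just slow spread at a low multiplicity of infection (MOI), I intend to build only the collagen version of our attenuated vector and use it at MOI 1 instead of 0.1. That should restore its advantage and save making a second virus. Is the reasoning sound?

Start from what the assay measures. Supernatant activity is roughly activity per molecule, multiplied by protein secreted per producing cell, multiplied by the number of producing cells, divided by medium volume.

A screen uses one shared virus, and expression is similar, so the collagen design's greater activity wins. In recombinants, both output per cell and the number of producing cells can vary with the insert. The collagen viruses yield less protein and lose clearly.

Raising the MOI mainly addresses cell number. Poor spread is only one possible explanation, however, and if collagen domains are instead made poorly in viral factories, the deficit would remain. A single virus cannot show that its advantage has returned.

It follows that you need the collagen-free linker recombinant too. Compare both in identically seeded cells at MOI 0.1 and 1, beside a matched plasmid screen, measuring activity, secreted protein and virus yield at 48 hours. Less protein at both doses with equal virus yield indicates poor production. Reversal only at low MOI, or with less virus, indicates dose or spread. Keep the recombinant that delivers more activity.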